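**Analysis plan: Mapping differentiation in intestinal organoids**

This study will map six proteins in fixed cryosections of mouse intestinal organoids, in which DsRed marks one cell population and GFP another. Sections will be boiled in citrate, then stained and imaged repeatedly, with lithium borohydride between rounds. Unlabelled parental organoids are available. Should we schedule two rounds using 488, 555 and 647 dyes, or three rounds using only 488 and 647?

The shorter schedule requires an empty red channel, which boiling does not guarantee. In fixed zebrafish retinal sections, DsRed and YFP can survive both borohydride and the citrate boiling that quenches GFP. That evidence is qualitative, and laboratories disagree, so we will treat survival in organoids as a risk to be tested. Any remaining DsRed could make both red targets appear specific to the marked population.

1. **Test the channels first.** We will image unstained reporter sections before and after our exact treatment, at the intended staining exposures, alongside treated parental sections. Retrieval will last 20 minutes at about 100°C in 10 mM sodium citrate, pH 6. We will inspect both red and green after retrieval and again after bleaching. A change of line, culture age, fixation or heating will trigger a new test.
2. **Reserve occupied channels.** Any reporter above parental background will keep its channel in every round and serve as a cell marker.
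3. **Match the control.** No-primary sections will come from reporter organoids, since parental material cannot show reporter survival.
4. **Order the stains.** Weak targets will go first and persistent labels last. If quenched GFP must be recovered, anti-GFP will go in an added final round, as limited evidence suggests its signal is hard to remove.
5. **Clear the dyes between rounds.** We will apply 1–2 mg/ml lithium borohydride for 30 minutes under at least 300 lux of white light. This reduces Alexa Fluor 488 and 647, but Alexa Fluor dyes in the 555 channel can resist. Resistant secondaries will receive 30 minutes in pH 6 citrate at 60°C.
6. **Image before restaining.** Some signal can remain, so every channel will be recorded each time.

We will adopt two rounds only if both reporters reach parental background before the first stain. If DsRed remains, we will use three, adding further rounds should green also prove occupied.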